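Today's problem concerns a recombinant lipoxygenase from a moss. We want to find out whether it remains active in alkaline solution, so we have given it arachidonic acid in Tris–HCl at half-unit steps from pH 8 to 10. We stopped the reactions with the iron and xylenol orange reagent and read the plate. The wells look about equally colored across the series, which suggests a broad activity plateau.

Does equal color mean equal product? In this assay, the sample's buffer and pH affect the response even with acid in great excess. The response can roughly double across this Tris series, so our plateau could conceal a halving of activity. That estimate comes from cumene hydroperoxide, and we must check our own product. We therefore make a standard curve in each of the five buffers, matching batch and concentration. We subtract each no-enzyme control, divide by the corresponding linear slope, and only afterward compare rates.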